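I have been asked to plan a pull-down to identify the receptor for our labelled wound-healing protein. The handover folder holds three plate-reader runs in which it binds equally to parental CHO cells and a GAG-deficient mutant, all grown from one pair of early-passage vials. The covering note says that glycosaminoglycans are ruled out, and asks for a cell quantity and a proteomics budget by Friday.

The whole budget rests on that mutant lacking heparan sulfate (HS) when it was assayed, and I can find no record of that. HS-producing cells can overrun even an early stock in weeks. If they made up four fifths of ours, only a fifth of the true difference would survive, and I could be hunting a protein receptor to explain binding to a sugar. Three runs from one vial would all share that error.

I don't know how likely this is, but checking is cheap. I'll repeat the binding and stain both lines that day with anti-HS antibody 10E4, an hour after trypsin, with viability dye and secondary-only tubes. I need flow histograms, because well averages hide subpopulations.

If the mutant is mixed, I'll seed 0.5–1 cell per well, verify single colonies, screen about twenty, and bank negative and positive siblings. After binding on ice, I'll subtract each clone's unstained median and take positive minus negative.

A large difference puts HS first on our list. Equal binding above background, with verified cells, justifies costing the pull-down.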